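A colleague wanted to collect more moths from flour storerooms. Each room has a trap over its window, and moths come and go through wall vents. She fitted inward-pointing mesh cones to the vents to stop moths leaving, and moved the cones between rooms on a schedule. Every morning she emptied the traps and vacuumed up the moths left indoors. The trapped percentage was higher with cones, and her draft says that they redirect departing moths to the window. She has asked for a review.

Most people would first test whether the two percentages differ significantly. That cannot show that the traps collected more. The percentage is T/(T+R), where T is the trap count and R is the number left in the room, so it climbs whenever R drops proportionally more than T. A gain of about 20 points is possible with an unchanged or smaller trap catch. Cones that hinder leaving may also hinder arriving, and moving them between rooms carries that effect along with them.

She should return to the morning counts before offering any mechanism.

1. Tabulate T, R and T+R per room per night, with and without cones, keeping moth species apart.
2. Estimate the cone-to-open ratio of each count, with a confidence interval, from a count model that allows for room and date. The ratio for T matters most, because it says whether more moths were trapped.
3. Divide the pooled trap ratio by the pooled room ratio. This gives the odds ratio of the pooled share and shows which count moved it. Halving R alone doubles the odds.
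4. Choose the wording. If T is level or down and R is down, write that the share rose because fewer moths were found indoors, with no demonstrated increase in capture. A smaller total despite blocked exits suggests restricted entry. If T is up and the total holds or grows, redirection is plausible.

Any percentage calculated against trapless control rooms needs the same treatment, since cones on those rooms alter that denominator too. To describe expected performance, she should quote the vent arrangement found in ordinary storerooms and note that escapees went uncounted.

She did not measure entry, so restricted entry remains only a possibility, and a wide interval may hide a real gain. This caution rests on limited mosquito work, and other labs' results are mixed, so she should check whether it holds for each of her species.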